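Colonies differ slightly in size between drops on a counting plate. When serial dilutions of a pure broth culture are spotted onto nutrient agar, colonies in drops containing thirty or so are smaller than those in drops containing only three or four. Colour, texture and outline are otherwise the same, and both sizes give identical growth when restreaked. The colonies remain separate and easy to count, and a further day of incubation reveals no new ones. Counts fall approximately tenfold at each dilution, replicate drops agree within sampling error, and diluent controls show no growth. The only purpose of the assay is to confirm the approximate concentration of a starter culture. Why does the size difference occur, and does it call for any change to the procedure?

The size difference is a normal effect of crowding, and the procedure needs no change. Thirty colonies in one drop share the nutrients diffusing into a small patch of agar, so each gets less than it would with only two or three neighbours. Local accumulation of waste products may contribute too. Identical growth on restreaking fits this explanation.

Each colony counts once whatever its size, so crowding would matter only if colonies merged or stayed too small to see. Your separate colonies, stable counts and tenfold steps show that neither is happening.

To get the concentration:

1. Use the dilution giving about thirty colonies per drop, since counts of three or four carry much more sampling error.
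2. Average the replicate drops, divide by the drop volume in millilitres, and multiply by the dilution factor. For example, thirty colonies from 10 µl of a 100,000-fold dilution gives 300 million CFU per ml.
3. Report one or two significant figures. Three such drops give a sampling error of about 10%, which is ample for checking a starter culture.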